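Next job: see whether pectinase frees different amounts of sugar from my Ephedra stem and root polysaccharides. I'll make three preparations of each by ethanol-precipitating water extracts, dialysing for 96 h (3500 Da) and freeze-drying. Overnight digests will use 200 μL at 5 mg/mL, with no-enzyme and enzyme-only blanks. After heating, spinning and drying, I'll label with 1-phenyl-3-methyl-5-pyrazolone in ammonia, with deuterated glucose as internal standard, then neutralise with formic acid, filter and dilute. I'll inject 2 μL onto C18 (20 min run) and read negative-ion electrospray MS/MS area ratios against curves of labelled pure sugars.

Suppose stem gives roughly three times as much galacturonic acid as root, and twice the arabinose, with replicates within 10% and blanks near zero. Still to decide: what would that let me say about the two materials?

Let's start with what goes into each tube: 200 μL at 5 mg/mL is 1 mg of polymer. Dialysis should have removed the free sugars, and our near-zero blanks show that neither the substrate nor the enzyme brings much in. So we are looking at sugar released by digestion.

Could the measurement create the difference? Deuterated glucose won't perfectly track galacturonic acid through labelling and electrospray, and we are leaving excess label in. But each sugar has its own curve, and both tissues get the same reagents, so most bias cancels in the ratio. To erase our result, galacturonic acid would have to respond three times better in one dialysed digest than in the other, which is unlikely.

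The more substantial question is whether release equals content. We count only monomers, and methyl esters, acetyl groups and branching can leave pectin intact or as oligomers. That could plausibly account for much of a threefold gap, as could root material being diluted by starch or other polymers. Arabinose release also depends on the side activities in our pectinase. These things affect how we explain the difference, but we asked how much sugar the enzyme frees, and that comparison holds.

So we can say that, per milligram of water-extracted, dialysed material, this pectinase releases about three times as much galacturonic acid and twice as much arabinose from stem as from root under these conditions. The preparations differ, and the likeliest reading is that stem is richer in digestible pectin, with associated arabinose-bearing chains. We wouldn't call that three times the total pectin, or apply it per gram of plant without the extraction yields. If we want to separate abundance from digestibility, we can next measure total uronic acid and arabinose and express release as a fraction of each.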